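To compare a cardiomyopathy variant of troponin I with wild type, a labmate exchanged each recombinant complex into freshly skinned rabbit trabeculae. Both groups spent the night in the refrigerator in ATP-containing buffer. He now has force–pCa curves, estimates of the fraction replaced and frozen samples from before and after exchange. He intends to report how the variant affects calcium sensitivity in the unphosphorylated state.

His curves may describe partly phosphorylated muscle. Kinases that survive skinning appear to act on incoming troponin whenever they have ATP and hours to work, despite refrigeration. A difference between his groups could therefore reflect phosphate as well as the variant.

This explanation is inferred from rat tissue, so he should first run his rabbit samples on a Phos-tag Western blot. Band intensities give mol Pi/mol as (1P + 2 × 2P)/(0P + 1P + 2P). Anything above the starting level multiplied by the unreplaced fraction suggests overnight kinase activity. If both groups are already below 0.1, his curves stand.

Otherwise, he needs new trabeculae, dephosphorylated between exchange and recording. He should rinse them three times in rigor buffer to remove ATP, and three more with 1 mM MnCl₂ and no EGTA. An hour in lambda phosphatase at 3,000 units/mL and room temperature comes next, followed by three ten-minute relaxing washes and immediate measurement. Both groups need identical treatment, because other sarcomeric proteins lose phosphate too.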